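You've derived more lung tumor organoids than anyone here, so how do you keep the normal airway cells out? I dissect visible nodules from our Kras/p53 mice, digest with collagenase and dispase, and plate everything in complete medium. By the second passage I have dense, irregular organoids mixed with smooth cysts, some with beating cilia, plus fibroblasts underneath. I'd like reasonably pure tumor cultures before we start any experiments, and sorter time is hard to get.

The simplest way is to select with Nutlin-3a, which needs no sorter. It stabilizes p53, so normal airway cells arrest or die while tumor cells lacking functional p53 keep growing. This assumes both p53 alleles are deleted or mutant in your tumors. If the mice retain a wild-type allele, use growth factor withdrawal and picking instead.

Freeze some of the mixed culture as a backup, then do the following at the next split:

- Dissociate to single cells or small clusters and add 5 to 10 µM Nutlin-3a for about two passages, refreshing it every two to three days. Include 10 µM Y-27632 for the first few days to help survival.
- Simplify the medium, because complete medium favors airway cells. Try Advanced DMEM/F12 with B27, glutamine and HEPES, omitting EGF, FGF7, FGF10, R-spondin and Noggin. Kras/p53 tumor cells often tolerate this, but keep a well in complete medium with Nutlin for lines that don't.
- Leave the fibroblasts behind by lifting the domes gently with cold medium, without scraping. If they persist, let the dissociated cells settle on tissue culture plastic for 20 to 30 minutes and embed those still floating.

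If cysts remain, pick 20 to 30 dense organoids under a microscope and pool them to preserve diversity. Ciliated cysts are almost certainly normal, but some tumor organoids are also smooth, so genotype those that survive selection before discarding them.

For future preparations, trim away surrounding lung and visible airways, keep each nodule separate and start selection once small organoids appear.

Allow three to four weeks, then check purity by PCR for recombined Kras and Trp53. With homozygous floxed p53, the unrecombined band should disappear. Recheck after two passages without Nutlin, since arrested normal cells can recover, then bank the lines and run your experiments in one common medium without the drug.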